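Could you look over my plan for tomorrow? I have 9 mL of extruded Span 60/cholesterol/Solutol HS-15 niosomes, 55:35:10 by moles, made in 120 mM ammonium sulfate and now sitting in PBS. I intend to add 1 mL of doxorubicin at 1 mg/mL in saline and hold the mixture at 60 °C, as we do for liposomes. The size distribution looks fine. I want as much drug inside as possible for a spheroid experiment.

Make two changes: skip the water bath and replace the PBS. Your membranes let doxorubicin through at room temperature, and heating appears to drain the ammonium gradient that holds it inside. Moving to pH 9 Tris should roughly double measured entrapment, probably because more of the drug is uncharged and able to cross.

Shortly before loading, exchange the niosomes into 0.1 M Tris, pH 9.0. Mix your planned volumes and leave the tube in the dark at room temperature, without stirring. Take samples at 15, 30 and 60 minutes, since entrapment can peak and then slip.

Save part of each sample whole and promptly pellet the remainder at 4 °C. Dilute suspension and supernatant equally in 1:1 isopropanol and Tris, then read at 482 nm against matched standards. Percent entrapment is 100 × (1 − supernatant concentration/total concentration).

Include vesicles with Tris inside and outside, because some uptake needs no gradient. Alkali can precipitate or degrade doxorubicin, so also spin a drug-only tube and compare total drug before and after. Expect a third or so to remain free, and remove it before treating spheroids.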